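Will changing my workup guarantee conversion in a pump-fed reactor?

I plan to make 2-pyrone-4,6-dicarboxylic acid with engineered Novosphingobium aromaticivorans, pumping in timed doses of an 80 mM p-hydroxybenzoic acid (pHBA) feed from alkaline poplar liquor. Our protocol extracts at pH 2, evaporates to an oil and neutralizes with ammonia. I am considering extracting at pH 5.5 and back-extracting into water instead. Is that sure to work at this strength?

No. The oil route can leave about four ammonium ions per pHBA, and feed that strong can convert poorly, possibly because of ammonium or co-extracted organics. Your alternative brings the ratio near one, but its good conversion at roughly half your strength may come mainly from the weaker feed. Success at 80 mM isn't established.

Record base demand, assay pHBA and total the reactor's ammonium, including pH control, treating 100 mM as a rough warning. Try dilutions first. If they cannot give your titer, try the new workup in a small run.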